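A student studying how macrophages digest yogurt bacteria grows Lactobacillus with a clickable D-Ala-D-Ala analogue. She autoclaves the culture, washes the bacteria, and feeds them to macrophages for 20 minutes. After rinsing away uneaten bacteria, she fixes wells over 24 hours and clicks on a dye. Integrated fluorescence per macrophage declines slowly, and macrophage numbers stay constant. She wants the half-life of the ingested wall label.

**1. When can a slow decline conceal fast wall breakdown?**

It can do so when living intracellular bacteria retain probe after washing and keep building it into their walls, even against excess unlabeled D-Ala-D-Ala. New label then replaces lost label. Exposing this takes a chase with a reversible inhibitor of incorporation, followed by inhibitor removal to see whether signal returns without fresh probe.

**2. Could that be happening in her macrophages?**

No, because the bacteria were autoclaved. Incorporating the dipeptide requires working bacterial enzymes, and macrophages make no peptidoglycan. Incorporation is zero whatever probe remains, so an inhibitor would have nothing to block.

**3. How should she obtain the half-life?**

She should use the chase she already has. After subtracting the background of macrophages fed unlabeled bacteria, she fits integrated signal per cell to L(t) = A·exp(−kt) + C, where C is the residual plateau, and reports ln(2)/k. The slow decline really does reflect slow clearance of label from the dead bacteria.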